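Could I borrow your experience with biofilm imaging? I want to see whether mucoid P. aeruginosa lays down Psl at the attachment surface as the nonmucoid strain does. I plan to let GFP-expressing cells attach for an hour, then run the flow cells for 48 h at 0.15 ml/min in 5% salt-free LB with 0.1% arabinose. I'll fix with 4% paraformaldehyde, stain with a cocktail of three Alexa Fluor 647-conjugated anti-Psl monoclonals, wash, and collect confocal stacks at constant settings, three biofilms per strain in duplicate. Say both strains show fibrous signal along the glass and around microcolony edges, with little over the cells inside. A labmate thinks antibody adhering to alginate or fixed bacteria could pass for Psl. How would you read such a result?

Let's follow a mucoid cell through the experiment. It lands on glass, has an hour to grip, and then spends two days dividing in dilute, flowing medium. It makes plenty of alginate, but that does not shut off Psl, which it can leave on the surface and around its growing cluster.

Is it still mucoid when we look? Alginate is costly, and nonmucoid suppressors can overtake a culture, especially under static, oxygen-poor conditions. To explain our picture, though, they would have to arise and spread enough to lay down fibres around most microcolonies in every flow cell. Starting from a fresh mucoid colony, with continuous feeding for only 48 hours, that is unlikely. Plating some effluent before fixation would readily reveal a takeover.

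Now we fix the cell, so its matrix stops being remodelled, and the antibodies arrive. Could they simply stick? If they stuck to fixed bacteria, we would expect cell-shaped outlines following the accessible GFP cells. We instead see extracellular fibres. If they stuck to alginate, the mucoid strain should look distinctly different, yet the nonmucoid strain, which makes very little alginate, gives the same pattern. Sticking would have to create most of the signal and also mimic Psl's architecture, which is a poor explanation for washed samples stained with Psl-specific monoclonals. A psl deletion would be a useful formal confirmation.

Finally, a cell deep in a microcolony may see little antibody, because IgG must diffuse through fixed matrix. We therefore cannot equate a dark interior with no Psl. That limitation does not undermine the positive signal along the glass.

So we would read this as the mucoid strain laying down Psl at the attachment surface and microcolony edges, much as the nonmucoid strain does. The result supports similar localisation at 48 hours, without establishing equal amounts.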